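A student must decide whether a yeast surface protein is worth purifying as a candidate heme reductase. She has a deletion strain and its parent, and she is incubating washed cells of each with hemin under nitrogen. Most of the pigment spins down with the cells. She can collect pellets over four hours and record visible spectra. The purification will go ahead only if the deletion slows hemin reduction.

**1. Most people would first dissolve the pigment in the 40% pyridine reagent used for total heme. How could that mislead her decision?**

At that strength, contact with cells makes the ferrous signal grow during processing, probably because damaged membranes leak reductants. This extra signal could hide a real defect and make her abandon a good candidate. No established correction exists.

**2. How should she prepare the pellets?**

Using deoxygenated reagents anaerobically, without ferricyanide, she should resuspend each in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes and spin immediately. Only the cleared liquid is brought to 20% pyridine, by combining 500 µL with 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH.

**3. What would justify purification?**

She should confirm that each sealed extract reads steadily, then calculate percent reduced as 100 × corrected A557 before dithionite / corrected A557 afterward. A reproducibly shallower slope against incubation time in the mutant, at equal cell numbers, supports proceeding. Endpoints overstate sustained rates because some heme already appears reduced at time zero.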